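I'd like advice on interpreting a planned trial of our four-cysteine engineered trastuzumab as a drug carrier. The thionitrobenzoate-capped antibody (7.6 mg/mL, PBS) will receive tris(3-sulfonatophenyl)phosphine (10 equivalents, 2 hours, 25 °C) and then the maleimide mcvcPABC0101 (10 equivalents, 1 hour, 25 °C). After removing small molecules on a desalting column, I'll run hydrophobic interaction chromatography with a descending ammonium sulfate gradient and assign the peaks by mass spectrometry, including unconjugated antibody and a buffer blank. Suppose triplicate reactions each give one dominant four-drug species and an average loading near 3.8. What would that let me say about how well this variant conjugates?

Thionitrobenzoate is a good leaving group, so its mixed disulfide with an engineered cysteine is much easier to reduce than a native interchain disulfide. The bulky, charged triarylphosphine is a mild reductant that exploits this difference, freeing the engineered thiols for the maleimide. Hydrophobic interaction chromatography then separates the products by drug load.

Could the excess phosphine also open interchain bonds? Each one would expose two more thiols, and with ten equivalents of maleimide available, appreciable opening would give six- and eight-drug species. For it to hide within a dominant four-drug peak, the engineered sites would have to fail while native ones reacted in just the compensating number, which runs against their reactivity. Your mass-assigned distribution makes that implausible.

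You could therefore say that this variant conjugates efficiently and reproducibly under these conditions, giving a largely homogeneous four-drug product. An average loading of 3.8 is about 95% of the designed capacity, consistent with nearly complete uncapping and conjugation of the four engineered cysteines.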